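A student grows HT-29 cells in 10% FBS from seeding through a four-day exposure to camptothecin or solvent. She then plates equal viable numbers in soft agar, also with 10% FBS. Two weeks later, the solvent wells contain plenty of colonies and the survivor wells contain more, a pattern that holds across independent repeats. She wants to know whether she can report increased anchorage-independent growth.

Agar colony counts can reflect the serum that cells received before harvest.

1. When can that mislead? Days in low serum can suppress control colonies despite full serum in the gel, exaggerating a drug's apparent effect.

2. Does she need another control? She does not. Her cells stayed in 10% FBS, so the solvent arm already provides a matched, full-serum baseline.

3. What should she report? She should divide colonies by viable cells plated, subtract solvent efficiency from survivor efficiency, and report the difference, with its uncertainty, as increased anchorage-independent growth.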